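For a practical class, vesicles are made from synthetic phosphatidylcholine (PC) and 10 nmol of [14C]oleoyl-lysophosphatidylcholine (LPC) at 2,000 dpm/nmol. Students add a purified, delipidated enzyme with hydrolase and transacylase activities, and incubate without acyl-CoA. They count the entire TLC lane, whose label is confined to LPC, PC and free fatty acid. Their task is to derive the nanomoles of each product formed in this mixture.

Product counts reflect the specific activity of all the LPC available to the enzyme. If A nmol of stock mixes with E nmol of unlabelled LPC, that specific activity is S = stock value × A/(A + E).

In seed microsomes, E is appreciable. It must be measured, both to correct for dilution and to choose a dose that does not swamp the native pool and risk favouring hydrolysis. These vesicles are synthetic, however, and the enzyme is delipidated. Thus E is zero, there is no native level to match, and S is simply 2,000 dpm/nmol.

Each hydrolysis releases one acyl chain from one LPC. Blank-corrected fatty acid radioactivity, H dpm, therefore represents H/2,000 nmol.

Each transacylation brings the chains of two LPC molecules into one PC, giving it twice the stock's specific activity. No label has moved on into diacylglycerol, so blank-corrected PC radioactivity, T dpm, represents T/4,000 nmol.

The fraction of consumed LPC that was transacylated is then T/(T + H). The ordinary conversion from the stock value is correct for this mixture.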